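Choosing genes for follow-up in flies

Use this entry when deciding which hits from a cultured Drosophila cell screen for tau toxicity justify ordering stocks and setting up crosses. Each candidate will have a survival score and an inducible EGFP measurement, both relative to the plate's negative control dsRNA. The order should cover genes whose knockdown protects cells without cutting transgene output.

Negative control dsRNAs can reduce reporter output themselves. A candidate matching such a control may protect cells merely by making less tau, wasting months of crosses.

1. Before ordering, look for validation of the control in this assay, because the shortlist depends on it.
2. If there is none, compare it on one plate with untreated cells, buffer and an identically made, unrelated dsRNA lacking predicted off-targets. Use the screening dose and equal induction so the answer applies to the screen. Measure percent positive and cell intensity in three independent runs.
3. When both dsRNAs sit well within tolerance of untreated cells, accept the shortlist.
4. When both drop alike, try a smaller dose, and examine handling if buffer drops too. Keep the baseline dose-matched, or good genes could be rejected.
5. When only the control drops, substitute one without predicted 19-nucleotide matches to fly transcripts. This follows existing practice, though its benefit lacks comparative testing. Repeat the survival and EGFP assays against it, and order stocks for retained candidates that pass both.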